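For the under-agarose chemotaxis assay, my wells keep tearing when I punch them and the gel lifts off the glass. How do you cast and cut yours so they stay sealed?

The most reliable fix is to cast the wells in place, so you never pull on the gel. Stand smooth 3 mm steel pins or a printed comb on the glass, pour around them, and ease them out once set, with a drop of buffer around each to break the suction. Tearing usually means a soft gel or blunt punch, and lifting usually comes from pulling out the plug or pouring onto wet glass.

For neutrophil-like cells, I'd do the following:

- Use clean glass, and if you coat it with fibronectin or BSA, rinse with water and let the surface dry just before pouring.
- Make 1.5% standard agarose by mixing freshly melted 3% with an equal volume of double-strength medium, both at about 55°C. Low-melt agarose tears more easily at the same concentration.
- Pour about 3 ml into a 35 mm dish on a level bench. Leave it for 30 minutes at room temperature, then 30 minutes at 4°C to firm up.
- If you prefer punching, use a new 2 or 3 mm biopsy punch on the cold gel. Push straight down once without twisting, and leave about 2 mm between wells.
- Remove the plug with a fine pipette tip on very gentle suction, touching only the plug. Nick it with a needle first so air can get underneath.
- Equilibrate for an hour in a humid incubator, clear any liquid from the wells and load below the rim. Keep wet tissue nearby during imaging, because a drying gel shrinks and lifts.

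Test a spare dish with dye in one well. A slowly growing halo means it is sealed, while a fast streak along the glass means a leak.

If it still lifts, set a snug ring on top of the gel to hold it down, or try plastic dishes if your optics allow. If it seals but cells won't enter, drop to 1% agarose.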